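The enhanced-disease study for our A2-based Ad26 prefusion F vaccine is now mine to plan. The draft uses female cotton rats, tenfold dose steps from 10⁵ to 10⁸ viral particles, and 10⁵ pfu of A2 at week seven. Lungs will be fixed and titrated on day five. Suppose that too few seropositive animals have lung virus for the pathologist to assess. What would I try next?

The draft relies on protection fading gradually while the response stays measurable. But if the two appear and disappear together, weakening the treatment only changes how many subjects respond, and there is no marginal group for a stronger insult to tip over. I would need something that separates responding from being protected.

For this vaccine, antibodies and protection against A2 do go together. My instinct would be to repeat with 10⁶ pfu, but that gives almost no lung breakthrough even at low vaccine doses, and tends to raise alveolitis in every group. I would lose another two months and worsen my baseline.

The separation comes from changing subgroup while vaccinating at the threshold. I'll use RSV B Wash 18537, still at 10⁵ pfu, and concentrate animals between 2×10⁵ and 6×10⁵ particles. The draft's tenfold steps jump right over that window, and from 10⁶ upward cross-protection closes it. I'll pilot our lot in twofold steps, look for about three quarters seroconversion, and size the repeat from the fraction with both antibodies and lung plaques.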